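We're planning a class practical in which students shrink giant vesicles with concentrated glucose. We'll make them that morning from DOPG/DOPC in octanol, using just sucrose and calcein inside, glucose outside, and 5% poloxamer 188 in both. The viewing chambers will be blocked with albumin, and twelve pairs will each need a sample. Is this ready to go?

Vesicles bursting on bare glass is the classic classroom problem, and your blocking takes care of it. I'd look earlier, where you keep one ingredient at full strength in a pared-down recipe. A dose tolerated in one mixture needn't be tolerated in another, and an interface-coating ingredient may strain a newborn film, possibly through tension gradients.

Your mixture omits glycerol, and without it 5% poloxamer can break vesicles as they shed their octanol. The students might spend the afternoon trying to shrink oil drops. It works routinely in some labs and fails almost entirely in others, for reasons still unknown.

Rehearse a small batch the week before, with a membrane dye, and look for rings that hold calcein. If they're abundant, go ahead. If the calcein is mostly outside, try 0.1% w/v poloxamer in the outer solution and 0.02% in the inner. For lingering oil caps, try one setup's remedies: confined flow at about 1 mm/s, more lipid or DOPG, and then one minute at 2,000 × g.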